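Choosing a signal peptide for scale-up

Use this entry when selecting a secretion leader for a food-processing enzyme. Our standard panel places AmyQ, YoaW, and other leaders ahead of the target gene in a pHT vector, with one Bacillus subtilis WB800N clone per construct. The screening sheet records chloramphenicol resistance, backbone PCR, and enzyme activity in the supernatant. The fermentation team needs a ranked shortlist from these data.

Verify free plasmid before ranking, or rebuild the panel in KO7. WB800N's chromosome contains pBR322-derived bla, ColE1, and cat sequences, which give backbone bands and let vectors recombine into it. An apparently poor leader may therefore reflect a missing or integrated cassette.

1. Miniprep each clone and untransformed cells, using 1 mg/mL lysozyme for 30 minutes at 37 °C first to aid lysis.
2. Run uncut and digested DNA against the original construct, because insert PCR also detects integrants.
3. Rank only clones with free plasmid and the complete digest pattern, both absent from the host. Replace the others.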